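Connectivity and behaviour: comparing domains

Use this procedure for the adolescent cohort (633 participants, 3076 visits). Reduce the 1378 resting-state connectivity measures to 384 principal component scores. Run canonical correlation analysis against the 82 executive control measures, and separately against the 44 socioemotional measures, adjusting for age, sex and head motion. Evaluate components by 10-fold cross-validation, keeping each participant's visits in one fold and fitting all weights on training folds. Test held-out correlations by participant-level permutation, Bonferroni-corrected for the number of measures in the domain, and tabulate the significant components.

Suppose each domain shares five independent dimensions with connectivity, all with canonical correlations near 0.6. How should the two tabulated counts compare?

A held-out canonical correlation responds to covariation that carries over to new participants. Having 82 measures rather than 44 allows more overfitting and more candidate components, which would inflate training correlations. However, if nothing were shared with connectivity, held-out correlations would centre on zero in both domains. Keeping each participant within one fold prevents stable individual traits from leaking across, and participant-level permutation with Bonferroni correction holds the chance of any false component to about 5% or less per domain.

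The larger set could instead hide signal, through noisier weights and a stricter threshold. The thresholds, about 0.0006 and 0.0011, correspond to correlations of roughly 0.13 to 0.14 even when only 633 independent observations are counted. Estimating weights for 384 connectivity scores will pull held-out correlations below 0.6, perhaps to roughly 0.3 to 0.5 depending on how redundant repeat visits are, and somewhat more for executive control. Losing a component would require considerably greater shrinkage. Similar-strength components may also mix between folds, but each fitted pair still captures shared signal.

The two counts should therefore match, at about five each. Executive control may show slightly lower held-out correlations, but its extra measures should not produce extra significant components.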